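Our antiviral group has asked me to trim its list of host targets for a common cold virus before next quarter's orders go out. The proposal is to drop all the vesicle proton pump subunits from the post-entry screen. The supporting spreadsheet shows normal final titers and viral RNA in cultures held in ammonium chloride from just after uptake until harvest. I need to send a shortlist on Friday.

Cutting these targets assumes that acidification is unnecessary after entry, and this spreadsheet cannot establish that. Every row uses early, uninterrupted dosing. Such cultures can yield normally even when the same concentration, introduced during exponential replication, would suppress both titer and RNA. How often this happens is unknown, but checking costs less than discarding a useful pathway.

I'll request a single-cycle curve, followed by parallel cultures first dosed after adsorption, shortly before the rise, partway through, as it ends and after it levels off. We need tight spacing, matched medium changes, samples at dosing and one harvest time. I'll score both readouts as log10(treated/control) and ask for vesicle pH alongside.

My decision rule is to remove the subunits if all scores stay near zero with neutralization confirmed. If a later dose inhibits, they stay while we repeat the timing with bafilomycin, compare pH under both schedules and check viral protein synthesis. A sensitive window alone would not validate them as targets.

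Friday's shortlist will keep them, marked as awaiting that experiment.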